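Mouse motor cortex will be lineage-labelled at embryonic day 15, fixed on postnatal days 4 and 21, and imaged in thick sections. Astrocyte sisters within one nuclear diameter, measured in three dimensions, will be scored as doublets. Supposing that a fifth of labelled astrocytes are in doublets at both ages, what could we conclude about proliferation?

Cells at different depths can overlap in projection, but three-dimensional measurement removes that worry. What remains is that equal levels imply equal production only when losses are equal too. In brain immune cells, cytochrome c levels in the cytosol can misrank its release from mitochondria, probably because some cell lines export it faster.

Doublets are produced by division and lost by separation. If older pairs last longer, far fewer divisions could sustain the same percentage, and we would wrongly infer undiminished proliferation.

The result would therefore not establish continuing division. About 20% is normal on days 4, 7 and 21, although proliferation nearly vanishes over that span. Maturing sisters move less, and many seem to remain adjacent. Stain sections from both ages for Ki67, which marks cycling cells, and base the conclusion on that. Expect very few positive astrocytes on day 21.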